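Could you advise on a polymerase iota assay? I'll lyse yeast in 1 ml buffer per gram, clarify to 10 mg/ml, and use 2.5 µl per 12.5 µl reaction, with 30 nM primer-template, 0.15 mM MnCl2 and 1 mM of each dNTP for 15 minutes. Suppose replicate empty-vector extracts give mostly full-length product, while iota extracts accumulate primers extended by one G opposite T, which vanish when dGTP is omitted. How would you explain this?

Let's start with what primer extension assumes. With purified enzyme, we know which polymerase and which nucleotides are present. A crude extract brings its own supply of both, so we need to size those up.

First, take the yeast dNTPs. If cells hold roughly tens of micromolar each, lysis and the fivefold reaction dilution leave a few micromolar at most. That exceeds our 30 nM primer and could support some extension in an omission reaction. But it is hundreds of times below the added 1 mM, so it barely alters the complete mixture. And if carried-over dGTP were enough to make our band, omitting dGTP wouldn't abolish it.

Next, take the host enzymes. The empty-vector extract shows that they can copy this template to the end under these conditions, so neither a template block nor a shortage of usable metal explains the stop. Their proofreading or extension could remove some of the short product, so its intensity isn't a direct insertion rate, but they don't explain its appearing specifically with iota.

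We are therefore most likely seeing active iota doing what it characteristically does. It competes for the primer and readily inserts G opposite template T, with manganese supporting its activity. It then extends the G:T mismatch poorly, as do the yeast polymerases, so the product accumulates at +1. Primers receiving the correct A can move on to longer products. The dGTP-dependent band is a good signature of iota activity in these extracts.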